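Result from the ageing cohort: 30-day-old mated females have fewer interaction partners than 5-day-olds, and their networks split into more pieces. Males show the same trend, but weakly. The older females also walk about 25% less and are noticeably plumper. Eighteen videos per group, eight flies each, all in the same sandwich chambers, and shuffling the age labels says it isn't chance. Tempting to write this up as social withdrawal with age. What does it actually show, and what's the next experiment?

It shows that older mated females form sparser networks in these chambers, but not yet that they withdraw. Shuffling the labels (by whole video, since that is your replicate) establishes that the groups differ without saying why. Fewer partners and more fragments are also largely the same finding, since networks break up as they lose links.

I'd consider three explanations first:

- Slower flies meet less often, and 25% less walking could account for much of the effect. Shift each fly's track in time by a different large offset, rebuild the networks about 1,000 times, and compare each video with its own chance expectation. This preserves activity and wall preference while removing coordination.
- The chamber may be too shallow. A gap of around 2 mm lets flies walk but can itself reduce partners and fragment networks. Plump old females may feel it most, which could also explain the weaker trend in the smaller males. Measure the gap and film from the side, looking for backs touching the lid or abdomens dragging, though normal-looking walking doesn't rule it out.
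- Body size may be affecting the scoring. Larger flies touch with their centres further apart, so rescore using distances between outlines, and compare tracking dropouts between ages.

Next, I'd run both ages at the current height and with about 1 mm more headroom (at least 3 mm in total), in both sexes, keeping your eighteen groups per condition if you can. Do this even if you're already at 3 mm, which may not be enough for unusually large flies. Interleave conditions at the same time of day, match mating history, and load without anaesthesia. Pilot the taller chamber first, and coat the lid with Sigmacote if ceiling walking spoils the tracking. If old flies are scarce, prioritise females. Score straightness and time moving too, separately for edge and centre, since whole-arena averages can hide confinement effects.

If the age difference shrinks with headroom, confinement was contributing. If it persists but vanishes against the shifted tracks, it is consistent with reduced mobility. If old females still interact less than expected, and stop less often or leave sooner per encounter, you have a case for withdrawal, which I'd confirm by measuring time spent near flies behind mesh versus an empty compartment.

For now, write that older females walked less and had fewer interaction partners, and give the chamber height.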